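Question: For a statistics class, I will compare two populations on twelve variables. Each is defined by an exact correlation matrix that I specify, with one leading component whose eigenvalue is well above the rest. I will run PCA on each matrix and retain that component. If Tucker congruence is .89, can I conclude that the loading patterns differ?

Best answer: You are comparing separately obtained solutions, which often makes identical components look different. With sampled data, each solution absorbs its own noise, and rotation can mix shared components with specific ones. In that setting .89 is weak evidence, and one judges sharing by the fit lost when loadings are forced to be equal.

However, that distortion needs sampling error or several axes to mix. Your matrices are the populations themselves, and each yields one component, unique apart from sign. Proportional loadings would therefore give an absolute congruence of exactly 1.

So yes, they differ. Run the two PCAs, align the signs, report the coefficient, and show your class which variables account for the gap.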